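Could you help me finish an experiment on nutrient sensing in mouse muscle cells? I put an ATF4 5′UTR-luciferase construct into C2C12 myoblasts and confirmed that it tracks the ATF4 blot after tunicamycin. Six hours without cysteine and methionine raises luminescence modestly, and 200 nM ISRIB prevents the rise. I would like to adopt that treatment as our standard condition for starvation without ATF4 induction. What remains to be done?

Blot ATF4 in the starved myoblasts before adopting it. Under this starvation, ISRIB can flatten the reporter while only partly lowering the protein, however well they agree after tunicamycin. The evidence is limited to HEK293T cells at one dose, so your line needs its own measurement.

1. Prepare fed, starved and tunicamycin-treated myoblasts, each with vehicle or ISRIB. Harvest replicates for both assays at six hours.
2. Compare your modest luminescence increase with the scatter between replicates. A narrow window can conceal a remaining response and makes the next calculation unreliable.
3. For each stress and assay, compute inhibition as (stressed − stressed with ISRIB)/(stressed − fed). Keep the two assays' values separate.
4. Name the condition according to the blot. If the band lies between fed and starved levels, call it partial ATF4 suppression.

A full block of the tunicamycin response confirms that your ISRIB works. If starvation still leaves a band, run a dose series. Should inhibition plateau short of completion, you will need another approach, such as ATF4 knockout.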